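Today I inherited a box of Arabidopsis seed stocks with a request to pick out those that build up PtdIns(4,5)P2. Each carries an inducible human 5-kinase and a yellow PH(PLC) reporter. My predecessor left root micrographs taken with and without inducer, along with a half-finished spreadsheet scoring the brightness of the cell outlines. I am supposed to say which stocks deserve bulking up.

What would a dim outline tell me? It would tell me very little, because this reporter can sit in the root cytosol even when the kinase makes abundant product. Finishing that spreadsheet could cost me excellent stocks. I need the lipids themselves, so I will arrange replicated ³²P labeling and chromatography for every stock and the parent, with and without inducer. A stock passes if it starts out parent-like and its PtdInsP2 fraction and PtdInsP2/PtdInsP ratio climb consistently more than the parent's. I will treat PH(FAPP1) leaving the plasma membrane as corroboration that PtdIns4P is being consumed.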